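Until enough time has passed, "not yet" looks exactly like "never". Drug researchers test whether a compound disables an enzyme permanently by diluting the mixture and watching for recovery. Some compounds let go after an hour's contact but hold fast after twelve, probably because a lasting bond forms long after the first attachment.

Bacteriologists sort the cattle bacterium Campylobacter fetus by whether it releases a gas that blackens a paper strip. Read at the standard three days, slow producers are filed as non-producers, although two more days would expose most of them. Both tests close before the stragglers finish.

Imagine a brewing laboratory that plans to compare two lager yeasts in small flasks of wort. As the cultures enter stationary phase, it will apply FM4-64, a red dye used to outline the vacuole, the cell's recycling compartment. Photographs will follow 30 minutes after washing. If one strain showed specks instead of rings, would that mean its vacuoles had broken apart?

Once again, possibly sluggish subjects face a deadline designed for lively ones. The dye must travel inward through small compartments before drawing its ring, which is the counterpart of the permanent bond or the blackened strip. Specks might be dye on its way, and a sound strain could be rejected as damaged.

For lager yeast this is only a suspicion. In laboratory baker's yeast, however, a half-hour wait during rapid growth stretches, for unknown reasons, to about three hours in early stationary phase. Mutants lacking the digestive enzymes Pep4 or Atg15 are often unfinished even then. The brewers should therefore time each strain separately, holding stained cells in their own spent wort and looking hourly for five hours. Specks caused by delay should give way to rings, and any that persist need checking against the vacuole's outline in transmitted light.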